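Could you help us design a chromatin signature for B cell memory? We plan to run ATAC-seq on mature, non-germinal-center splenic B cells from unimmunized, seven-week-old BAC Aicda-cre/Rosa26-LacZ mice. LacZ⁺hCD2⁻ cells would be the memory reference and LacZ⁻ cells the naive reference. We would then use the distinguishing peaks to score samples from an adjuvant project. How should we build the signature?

Secure the memory reference first, because every later score depends on it. In mice of this genotype, age and immune status, transitional T2 cells in the spleen are LacZ⁺ about as often as mature cells. Your reference therefore probably includes naive cells marked during development, which would dilute the differences you want.

1. Since laboratories get differing results, examine about three unimmunized mice from your colony. Set the LacZ gate on a Cre-negative littermate, and measure labeling in CD93⁺ T2, mature hCD2⁻ non-germinal-center and germinal center cells.

2. Retain your reference if T2 labeling is close to zero and germinal centers label well.

3. If T2 labeling is substantial, demand a second sign of memory. I would first try labeled cells bearing IgG or IgA, plus labeled IgM⁺ cells outside the marginal zone gate that bear CD73, CD80 or PD-L2. Their purity is unsettled, so don't convert signature scores into memory percentages.

4. Select peaks using the resulting reference. If the tighter gate discards some true memory cells and leaves you short, pool more spleens.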